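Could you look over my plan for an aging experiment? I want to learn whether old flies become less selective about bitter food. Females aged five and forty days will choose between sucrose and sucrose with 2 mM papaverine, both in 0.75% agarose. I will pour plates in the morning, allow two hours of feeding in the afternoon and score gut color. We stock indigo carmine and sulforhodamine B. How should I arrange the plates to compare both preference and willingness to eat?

Give papaverine the red dye on every test plate at both ages, and skip the customary dye swap. Papaverine has been seen to reduce the visibility of indigo carmine over time. In blue, papaverine meals could go unnoticed, making flies seem both more selective and less willing to eat. That would distort both of your comparisons.

1. Mix sulforhodamine B into the papaverine food at 0.5 mg/mL and indigo carmine into the plain food at 0.25 mg/mL. Vary which side each occupies.
2. For each age, add plates of red sucrose against blue sucrose, since fixed colors leave any dye preference uncanceled.
3. Prepare each dye with and without 2 mM papaverine, and compare them at pouring and when feeding ends. The fading is known only qualitatively, so its speed in your plates is uncertain.
4. Feed each dyed food alone to both ages and dissect to confirm that you can detect it.
5. Report (red − blue)/(red + blue + purple), which is negative for avoidance. Separately report the proportion of flies with any color, requiring at least half on each plate.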